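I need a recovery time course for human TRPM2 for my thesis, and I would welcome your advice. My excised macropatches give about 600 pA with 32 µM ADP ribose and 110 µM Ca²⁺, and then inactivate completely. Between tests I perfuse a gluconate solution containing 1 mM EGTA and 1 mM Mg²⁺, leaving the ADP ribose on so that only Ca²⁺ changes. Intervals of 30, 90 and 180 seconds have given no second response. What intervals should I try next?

The natural next move is to wait ten minutes, but that will probably just cost you seals. Your solution holds roughly 1 nM free Ca²⁺, and the inactivated channel appears to cling to Ca²⁺ even at that concentration. Doubling the EGTA would only halve it, whereas recovery has been seen at levels hundreds of times lower.

Change the solution first. Use 10 mM CDTA with 140 mM Na-gluconate and 10 mM PIPES, set to pH 7.1 with NaOH, for low picomolar Ca²⁺ by calculation. Remove your Mg²⁺ so that the CDTA stays available. Switch the ADP ribose off between tests as well, because it reinforces the Ca²⁺-bound inactivated state. Supply 10 µM dioctanoyl-PIP₂ and 200 µM AMP throughout.

Then try a handful of intervals between ten seconds and several minutes, testing for just 1–2 s, as each test uses up recovered channels. Plot relative peak against total wash time and let the fitted plateau fall below one.

This effect is documented only qualitatively, so include a patch washed equally long in EGTA and then CDTA. A response after CDTA alone points to trapped Ca²⁺.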